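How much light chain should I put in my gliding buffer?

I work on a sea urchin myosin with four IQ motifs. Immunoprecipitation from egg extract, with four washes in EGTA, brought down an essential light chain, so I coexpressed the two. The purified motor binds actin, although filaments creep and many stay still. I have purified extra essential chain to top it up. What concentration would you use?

**Best answer:** Possibly none. Washing selects the tightest binder, and can erase calmodulin in EGTA even when the active motor mostly carries calmodulin in that buffer. Extra essential chain could compete for those sites and slow gliding.

Repeat your immunoprecipitation in 1 mM calcium alongside 1 mM EGTA, with IQ-deleted controls. Whatever appears, titrate calmodulin (0–10 µM) and your chain into calcium-free gliding assays, individually and combined. If calmodulin restores movement and your chain opposes it, coexpress both, but supplement the buffer only with saturating calmodulin.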